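A week-old blood cell culture kept at 1% oxygen can contain natural killer cells that outdo controls at making interferon. Around day three, however, they lag behind. The switch probably occurs because control cells lose output as they divide. Seen alone, the final result suggests pure stimulation.

On a cut stem of the plant Arabidopsis, one bud may strongly suppress another. In certain lines the leader then halts, for reasons unknown, and the second draws level, so final lengths imply little rivalry. The mechanisms differ, but in each case later events overwrite an early contrast.

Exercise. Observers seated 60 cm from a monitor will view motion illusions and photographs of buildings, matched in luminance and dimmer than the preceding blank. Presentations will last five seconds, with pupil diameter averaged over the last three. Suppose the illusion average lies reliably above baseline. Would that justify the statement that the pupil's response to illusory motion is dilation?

Solution. A direction of response is being inferred from its closing stages, by which time an initial change may have been cancelled or reversed. Those three seconds are like the week-old culture or the finished branches. Pupil responses can depend on category from about 350–500 ms, and illusions can first constrict the pupil, with recovery starting near one second. The result would establish late enlargement, while missing a possible first response in the opposite direction.

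The opening two seconds should not be written off as light reflex. Average all five for the primary score, plot the traces, and report prespecified means on either side of two seconds. Test for constriction by fitting slopes at roughly 400–650 ms. Buildings also differ from illusions in many physical ways, so add closely matched patterns that appear motionless, and obtain motion ratings for each image after recording, before crediting either phase to illusory motion.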